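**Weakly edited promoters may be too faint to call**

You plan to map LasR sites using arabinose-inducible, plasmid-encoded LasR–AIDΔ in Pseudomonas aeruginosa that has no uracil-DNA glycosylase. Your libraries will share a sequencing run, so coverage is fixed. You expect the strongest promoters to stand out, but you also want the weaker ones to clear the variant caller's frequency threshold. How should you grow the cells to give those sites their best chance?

**Check first.** Look at the planned interval between induction and harvest. It should be 24 h. Adding passages seems a natural way to build up faint signals, since edits pass to daughter cells. In this system, though, bulk editing at target promoters crests at about 24 h and is lower afterwards. A longer experiment gives the caller fewer edited reads at the same coverage.

**Procedure.**

1. Grow the strain in LB with the plasmid's antibiotic to an OD600 of 1.0.
2. Add arabinose to 0.4% and 3OC12-HSL to 20 μM. Count this as time zero.
3. Shake at 37 °C for 12 h.
4. Dilute fivefold into fresh medium containing the same supplements, and shake for another 12 h.
5. Pellet the cells immediately. If library preparation must wait, freeze the pellets.

These conditions are workable, although they have not been shown to beat other recipes. Replenishing the medium and inducer does not stop the later decline.

**If you change the setup.** The timing is established only for this combination. With different culture conditions, another host or regulator, or a deaminase such as AID732, sample three independent induced cultures at 12, 24, 36 and 48 h and store the pellets. Sanger-sequence bulk PCR products from two or three known targets with visible editing. Use the peak pellets if a later drop exceeds the differences between replicates. If editing increases or holds steady, use the first time at which it is maximal, however late in the series that is.

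**If an expected promoter is absent.** Some known targets escape genome sequencing even at 24 h, and this remains true with the more active AID732. Their absence is no reason to extend induction. List them as undetected and build the map from the 24 h libraries.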